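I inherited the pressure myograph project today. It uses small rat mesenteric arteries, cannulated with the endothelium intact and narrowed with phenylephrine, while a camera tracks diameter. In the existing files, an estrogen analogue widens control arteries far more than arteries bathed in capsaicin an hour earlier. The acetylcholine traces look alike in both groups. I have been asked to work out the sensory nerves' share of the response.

What do those acetylcholine traces actually tell me? They show only that some dilator pathway works. Capsaicin releases calcitonin gene-related peptide (CGRP), which can almost silence stimulated endothelial nitric oxide (NO) within the hour while prostanoids take over. If the analogue needs NO, I could get these same files without it acting on nerves. That mechanism comes from one group's perfused beds, so I must check it in cannulated arteries.

My priority is an NO-only response in spare segments. I'll add 10 µM indomethacin 15 minutes early and leave it in, constrict with 70 mM KCl in place of equimolar sodium, and apply 100 nM acetylcholine for a minute. I'll compare baseline with an hour after capsaicin or vehicle, using 300 nM SNAP to verify that the muscle still answers to NO.

Then I'll retest the analogue at equal phenylephrine tone under indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes. Vehicle minus capsaicin dilation under both blockers is what I can defend as neural, though it misses nerves working through NO. I'll cross-check with 300 nM CGRP(8–37) in fresh segments.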